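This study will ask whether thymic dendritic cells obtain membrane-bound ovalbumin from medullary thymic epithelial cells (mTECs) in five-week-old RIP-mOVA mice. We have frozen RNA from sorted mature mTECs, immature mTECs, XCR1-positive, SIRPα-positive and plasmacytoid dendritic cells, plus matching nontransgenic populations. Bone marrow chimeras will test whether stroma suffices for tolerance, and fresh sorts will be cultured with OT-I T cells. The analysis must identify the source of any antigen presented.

The natural first move is to infer restriction from the promoter and chimeras, then confirm by ordinary qPCR. However, neither predicts which cells contain RNA. Expect several RIP-mOVA subsets, including dendritic cells, to amplify, possibly from antisense transcripts, whereas RIP-OVAhi signal stays within mature mTECs.

We will therefore prime each population's RNA separately with the reverse primer (sense) and forward primer (antisense), quantify against standards, and subtract no-primer background. After validating this assay, we will claim transfer only for subsets that lack sense Ova yet stimulate OT-I cells without added peptide.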